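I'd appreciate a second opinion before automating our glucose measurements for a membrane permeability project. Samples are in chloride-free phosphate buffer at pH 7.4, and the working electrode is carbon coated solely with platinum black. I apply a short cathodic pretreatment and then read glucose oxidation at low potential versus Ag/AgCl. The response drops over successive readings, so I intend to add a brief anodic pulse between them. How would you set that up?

Anodic cleaning is the usual remedy, and its flaw is that it leaves platinum covered in oxide, so you must follow it with a reduction step.

I would question the approach if platinum only supplied hydroxide and nickel oxidized the glucose. Those electrodes favor about −0.2 V for 60 s, plausibly because that releases gluconate from nickel. Your coating is solely platinum, which oxidizes glucose itself, so go ahead.

First, record a blank voltammogram to locate oxide formation and reduction. Between readings, try about +1.0 V for one second to oxidize adsorbed residues, staying short of oxygen evolution. Follow with about −0.3 V for a few seconds, until the reduction current settles. Then change the solution and run your normal pretreatment and measurement with fixed timing.

Repeat your most concentrated standard and adjust the pulse lengths until its current is stable, since porous platinum may need longer. Calibrate with the final sequence, confirm that blanks return to baseline, and place check standards among the permeability samples.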